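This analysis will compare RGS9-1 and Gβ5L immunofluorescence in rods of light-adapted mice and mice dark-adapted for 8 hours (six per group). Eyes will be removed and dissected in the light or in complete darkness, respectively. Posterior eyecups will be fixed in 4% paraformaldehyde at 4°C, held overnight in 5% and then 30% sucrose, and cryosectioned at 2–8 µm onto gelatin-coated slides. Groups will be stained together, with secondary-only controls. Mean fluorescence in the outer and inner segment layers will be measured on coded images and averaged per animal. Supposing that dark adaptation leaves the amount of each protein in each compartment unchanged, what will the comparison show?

The two groups should show the same fluorescence for each protein, within animal-to-animal scatter, in both the outer and inner segment layers, and their outer-to-inner ratios should also match. With shared fixation, staining and imaging conditions, equal amounts of protein should give comparable signals above the secondary-only background. Sections ranging from 2 to 8 µm will vary in brightness, but this would bias the comparison only if one group were consistently cut thicker, and nothing in the procedure ties thickness to lighting. Thickness also largely cancels in the ratio between layers of the same section. Matching values will be read as no detectable redistribution of RGS9-1 or Gβ5L after 8 hours of darkness.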